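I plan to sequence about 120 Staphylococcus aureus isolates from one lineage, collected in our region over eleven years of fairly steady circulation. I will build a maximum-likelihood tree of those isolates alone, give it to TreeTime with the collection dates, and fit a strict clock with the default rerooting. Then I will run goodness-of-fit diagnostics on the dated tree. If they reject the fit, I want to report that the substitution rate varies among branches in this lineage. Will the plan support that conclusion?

No, because a rejection could come from the root. Your tree is unrooted, so TreeTime will choose a root by root-to-tip regression. On simulated strict-clock trees from constant-size populations, that pipeline fails diagnostics roughly 20-40% of the time, although the clock model is exactly right. So does ape's rtt followed by node.dating. The excess failures occur because the root is misplaced. Supplying the true root removes them, while supplying the true rate does not, so borrowing a published rate won't protect you.

Those figures are for error-free trees of about 100 tips spanning a decade, at ten substitutions per year. Your own risk may differ, so work through these steps.

1. Date the tree under a strict clock with BactDating, treedater or LSD, and let the program find the root. Under the same simulated conditions, these fail about 5% of the time or less. Use the package whole, since its root search, dating algorithm and implementation all differ from TreeTime's.

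2. Run both the posterior predictive check and the residual check in DiagnoDating. Test residuals on posterior or pseudo-posterior trees, because a point estimate can be falsely rejected.

3. If you also want the TreeTime analysis, run it twice with identical settings. Let it reroot once, and the second time fix the root from step 1 or from an outgroup.

4. Compare root positions, diagnostics and the dates you care about. A misplaced root might barely move the dates, and a pass doesn't prove them correct.

5. If only the regression-rooted run fails, rooting is the likely problem, and the alternative root is the first thing to try if you want to stay with TreeTime.

6. If both fail, the root could still be wrong, but also examine the clock model, recombination, population structure and temporal signal.

Start with step 1, and make no claim about rate variation from the default TreeTime run alone.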